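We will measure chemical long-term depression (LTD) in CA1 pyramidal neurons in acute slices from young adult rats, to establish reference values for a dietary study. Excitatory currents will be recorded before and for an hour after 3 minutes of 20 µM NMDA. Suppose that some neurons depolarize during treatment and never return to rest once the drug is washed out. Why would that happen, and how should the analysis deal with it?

Such failures are familiar from practical work on CA1 neurons in 6–8-week-old mice at about 32°C. Their cause is unsettled: NMDA receptors might remain active after the pulse, or the pulse might overwhelm cells weakened by slicing or patching. Either way, dropping those cells can skew LTD estimates toward resistant neurons.

Because rats need their own check, we will first interleave NMDA washout with sham switches in current clamp, using about ten cells per group, one per slice. Failure will mean being lost or more than 10 mV above baseline after 20 minutes of washout.

If both groups often fail, we will improve slices and recordings and repeat. If both recover, we will keep washout and continue counting. Excess failures after NMDA would establish the problem without explaining it. We will then follow the pulse immediately with 100 µM APV for 5 minutes, with 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout and time-matched APV-only controls. That recipe lacks a direct comparison with washout, so we will recheck recovery and LTD, and report losses for every group.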